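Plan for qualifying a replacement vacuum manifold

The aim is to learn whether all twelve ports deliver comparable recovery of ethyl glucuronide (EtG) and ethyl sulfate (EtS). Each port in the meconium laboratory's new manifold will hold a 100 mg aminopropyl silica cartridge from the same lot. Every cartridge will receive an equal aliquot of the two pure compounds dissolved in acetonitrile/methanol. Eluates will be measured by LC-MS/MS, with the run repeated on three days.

Both compounds will be eluted together in methanol containing 5% ammonium hydroxide, which gives nearly complete recovery from standard solutions.

The choice depends on what is loaded. With meconium on the sorbent, methanolic ammonia carries interfering material into the collection tube. Such extracts call for ammonia in acetonitrile to take off EtS, followed by a 1% methanolic formic acid wash and a 3% elution of EtG. Here the load contains only pure compounds and solvent, so that source of interference is absent and one elution is sufficient.

We will add equal amounts of deuterated standards to the collected eluates, so that they correct for later handling without hiding losses at the manifold. Eluates will be evaporated under nitrogen at 50 °C and taken up in 100 µL of 0.1% aqueous formic acid. Recovery will be each analyte-to-standard area ratio expressed as a percentage of the ratio in an unextracted aliquot. Any port that is repeatedly low will be inspected for leaks or uneven flow. The conclusions will apply to manifold performance only.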